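A readout that needs a further event will miss cases where only the first occurs. Today's reading gave me an example: a tumour-treating adenovirus can enter mouse cancer cells and stall after early gene expression. There is no fluorescence or killing, so useful cell lines get rejected as though nothing had entered.

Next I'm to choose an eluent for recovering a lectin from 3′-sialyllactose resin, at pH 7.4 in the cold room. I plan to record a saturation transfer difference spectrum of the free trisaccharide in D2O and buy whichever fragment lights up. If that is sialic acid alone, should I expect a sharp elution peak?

I'd be rejecting two sugars on an absent signal, much as those cell lines are rejected. Contact is my equivalent of entry, and transfer to a resolved, nonexchangeable proton is my fluorescence. Galactose can achieve the first without the second by binding through O4 and C6. If it does so here, my eluent will compete feebly, and the lectin will trail off or stay on the resin.

So I can't predict a sharp peak, because the only visible sugar needn't be a sufficient one. Before ordering in bulk, I'll test sialic acid's α-methyl glycoside and 6′-sialyllactose against the parent, at 2 mM each with 30 µM lectin. If only the parent binds, I'll elute with 3′-sialyllactose. If all three do, I'll try a glycoside gradient on a small column, since their affinities may still differ.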